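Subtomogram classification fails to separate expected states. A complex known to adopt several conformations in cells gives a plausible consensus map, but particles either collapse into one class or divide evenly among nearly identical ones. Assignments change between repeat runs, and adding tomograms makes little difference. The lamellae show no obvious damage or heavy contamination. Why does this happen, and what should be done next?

Most likely, the differences between states are weaker than the noise and residual alignment error, so the classifier is fitting noise. More tomograms add particles without making any one easier to assign.

I would work through these causes in order:

- The variable region is diluted by the rest. Refine on the rigid core, then classify without alignment using a soft mask covering the moving domain's full range. In RELION, try 3 to 6 classes and T values of 0.5, 1, 2 and 4. Too low a value favours collapse, while too high fits noise.
- Alignment errors blur the difference. Remove false picks and duplicates, refine tilt geometry and CTF in M or RELION, and retry with your thinnest lamellae, keeping pixels below a third of the expected displacement.
- Motion is continuous, or one state dominates. Try tomoDRGN or cryoDRGN-ET for motion, and successive classification rounds for rare states.

The quickest check is to classify a similarly sized feature known to vary, such as a partly bound factor. Failure there points to data quality or settings, while success points to your mask or the biology. If data quality is the limit and you froze with cryoprotectant, an excess may be costing contrast even though the ice looks perfect. Titrate down to the lowest concentration that reliably vitrifies, and check for a gain at matched thickness and defocus before recollecting.

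Trust classes that recur across random seeds and independent halves without tracking defocus, tomogram or missing wedge orientation. If none do, enrich a state with a drug or mutant, or report the consensus with its flexibility unresolved.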